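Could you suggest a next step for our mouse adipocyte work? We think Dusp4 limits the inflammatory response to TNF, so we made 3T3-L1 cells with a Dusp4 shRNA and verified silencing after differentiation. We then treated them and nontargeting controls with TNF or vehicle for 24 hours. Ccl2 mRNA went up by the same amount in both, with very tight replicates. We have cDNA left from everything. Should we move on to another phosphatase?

Use that cDNA first. Stimulation can undo shRNA silencing while leaving control expression unchanged, and tight replicates would not reveal it. I don't know whether TNF does this, so check directly.

1. Measure Dusp4 in all four groups and subtract the reference Cq to get ΔCq.
2. Calculate residual expression, 2^−(ΔCq_knockdown − ΔCq_control), once for vehicle and once for TNF.
3. If it climbs toward 1 with TNF, your hypothesis remains open. Repeat using CRISPR knockout.
4. If it stays low, confirm that the protein stays depleted during treatment before considering redundancy or no effect.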